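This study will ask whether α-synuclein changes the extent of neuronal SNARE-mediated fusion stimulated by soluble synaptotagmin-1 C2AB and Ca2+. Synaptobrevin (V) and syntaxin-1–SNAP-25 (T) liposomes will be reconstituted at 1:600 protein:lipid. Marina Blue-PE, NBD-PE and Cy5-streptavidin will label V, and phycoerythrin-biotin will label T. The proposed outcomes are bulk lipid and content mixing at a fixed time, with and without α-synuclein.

Probe orientation will be a factor in every analysis. In C2AB-stimulated reactions, transferring the probes to the opposite liposomes decreases both outcomes, especially lipid mixing. One orientation therefore cannot establish the extent of fusion even in our control. Whether α-synuclein alters this dependence remains to be tested.

Each preparation will comprise four batches, covering V and T in both orientations, matched for size, protein content and probe loading. Reactions will contain 0.25 mM lipid from each population and 5 µM external unlabeled streptavidin. Both signals will be recorded together.

For each condition and signal, we will compare the difference between orientations with the variability between batches. The α-synuclein effect will be calculated separately within each orientation, without pooling. Lipid amplitudes will be interpreted against dye density calibrations in both membrane types.

One calibrated orientation will be accepted for a condition only if both signals agree and content mixing confirms fusion. Where a discrepancy recurs in a fresh preparation, we will publish both orientations and interpret neither as the extent of fusion.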